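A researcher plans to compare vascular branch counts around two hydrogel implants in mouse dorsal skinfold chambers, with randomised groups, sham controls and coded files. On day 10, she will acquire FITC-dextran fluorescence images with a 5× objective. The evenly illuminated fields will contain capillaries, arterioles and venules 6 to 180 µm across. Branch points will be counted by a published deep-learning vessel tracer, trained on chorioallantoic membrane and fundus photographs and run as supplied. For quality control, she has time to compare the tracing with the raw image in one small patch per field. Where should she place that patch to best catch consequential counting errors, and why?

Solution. The patch should go where an error would be both recognisable and capable of changing the branch count. Field corners would be candidates if illumination fell away, but it is even. The faintest capillaries are another candidate, since 6 µm may span only a few pixels at 5×. Some will be missed, but their fluorescence helps detection, and a reviewer cannot reliably adjudicate junctions that the image itself barely resolves. Crossings can also be mistaken for branches, although a single projection often leaves those ambiguous too.

Next, consider what the tracer learned to recognise. In chorioallantoic membrane and ordinary fundus photographs, blood absorbs light, so vessels appear dark against brighter tissue. FITC-dextran makes them bright against a dark background. Unless the supplied software handles that reversal, it may follow dark strips beside or between vessels. Randomisation and coded files would not remove this error, which could vary with the vessel calibre and density that each hydrogel induces.

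Width determines how the failure would appear. Beside a thin capillary, a slightly displaced trace can look acceptable and preserve roughly the right connections. A bright venule 180 µm across instead presents two widely separated boundaries, which may be traced as two vessels with an empty lumen between them. Cross-links and side branches can then produce ladders or loops, adding many false junctions. Narrow dark gaps between neighbouring vessels may likewise be accepted as vessels. A patch containing only fine capillaries could conceal what a large vessel makes obvious.

She should therefore place the patch across the widest bright vessel, including both walls and, where possible, a side branch entering the adjacent capillary bed. She should look for one centreline inside the lumen and one junction per real branch. This is probably her most informative location, although failure of the tracer is only a risk. If traces follow edges or gaps, she should invert the images and recheck those patches before accepting any counts.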